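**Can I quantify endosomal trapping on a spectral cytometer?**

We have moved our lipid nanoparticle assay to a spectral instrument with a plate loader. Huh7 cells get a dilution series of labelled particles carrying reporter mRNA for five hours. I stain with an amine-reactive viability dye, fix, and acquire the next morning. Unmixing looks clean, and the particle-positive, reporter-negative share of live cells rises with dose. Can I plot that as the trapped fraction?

Cells damaged by lipid nanoparticles can show nearly full particle fluorescence with almost no reporter, and an amine-reactive dye may still call them live. Clean unmixing cannot fix that.

Start by back-gating your "trapped" events onto scatter, with debris and doublets excluded. Compare with untreated wells and look for an extra cluster at lower forward scatter but similar side scatter.

Confirmation needs a fresh, unfixed plate, because fixation compromises membranes. At each dose, use 5 µg/mL propidium iodide and titrated Annexin V in binding buffer containing calcium. Allow 15–30 minutes at room temperature, protected from light, then add more buffer and acquire with no wash. Run your usual dye on matching aliquots. Missing about half the damaged cells is possible, though that is known only for eFluor 450 at one dilution in HeLa, and yours may do better.

Plot the shifted, stain-positive cluster as damaged, and give uptake and expression for each cluster. Trapping remains a hypothesis for stain-negative nonexpressers in the main one. If scatter is unchanged and the stains agree, keep your current gates.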